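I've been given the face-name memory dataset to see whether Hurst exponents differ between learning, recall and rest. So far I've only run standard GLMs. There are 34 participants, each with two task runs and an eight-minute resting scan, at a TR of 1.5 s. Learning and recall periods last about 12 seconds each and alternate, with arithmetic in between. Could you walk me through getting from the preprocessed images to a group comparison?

Twelve seconds is only eight volumes, so join each phase's periods and compare them with similarly cut rest. Splicing tends to raise task exponents towards resting values, so comparing spliced with intact data confounds processing with cognition.

1. Start with unsmoothed images without low-pass filtering, and extract parcel averages, such as Schaefer 200 plus hippocampus.
2. Regress out motion, white matter, CSF and linear drift.
3. Exclude high-motion runs (say, mean framewise displacement above 0.3 mm) instead of deleting volumes.
4. Cut eight volumes from each onset and join them in order, separately for learning and recall. Cut rest into eight-volume pieces and shuffle them. Match total lengths, ideally using all 320 resting volumes, as shorter series give noisier estimates.
5. Run detrended fluctuation analysis (DFA), available in Python's nolds, with quadratic detrending. Inspect the log-log plots, whose slope estimates H (0.5 is white noise), and fit one range of small windows that is straight in all three conditions.
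6. Test paired differences across participants, adjusting for motion differences, with FDR correction across parcels. Global averages can hide regional effects.

The splicing shift depends on timing and region, so measure yours against intact runs fitted over the same windows. Check that shuffling individual volumes gives about 0.5. Also repeat with modelled responses removed, including arithmetic, since block timing affects scaling. Apply that regression to rest too, since regression itself can shift H.

Treat these exponents as comparative measures of short-scale structure, with some arithmetic carried over by the haemodynamic lag. Your GLM contrasts or beta-series connectivity can complement them. Claims about long-range memory would need about five continuous minutes per condition.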